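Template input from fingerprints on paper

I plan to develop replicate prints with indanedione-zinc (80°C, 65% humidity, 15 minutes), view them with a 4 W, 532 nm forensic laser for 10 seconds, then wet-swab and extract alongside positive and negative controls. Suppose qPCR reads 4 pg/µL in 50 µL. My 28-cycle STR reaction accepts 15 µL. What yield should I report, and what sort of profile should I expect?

I get 200 pg from 4 pg/µL in 50 µL, but only 60 pg fits into the reaction. That is about nine diploid cells' worth, against a usual target of roughly 500–1,000 pg.

Wet swabbing works best on hard surfaces, where material stays on top. Paper absorbs the liquid and traps DNA among its fibres, so I could easily leave most of the deposit behind. That prevents me from calling 200 pg the amount deposited, but it doesn't alter what I measured in the tube.

I also rely on a short qPCR target predicting longer STR targets, which assumes reasonably intact DNA. Could development spoil that? Fifteen humid minutes at 80°C should cause little breakage at these lengths, and DNA barely absorbs at 532 nm, leaving only minor heating or dye-mediated damage over ten seconds. Touch DNA may already be fragmented, but I expect the scarcity of copies to dominate.

With the controls behaving, I would report approximately 200 pg (0.2 ng) recovered and 60 pg amplified. At 28 cycles I expect a weak, probably partial profile, with unbalanced heterozygotes and allele or locus dropout, especially among longer amplicons. Replicates will differ, and I wouldn't treat a lone peak as proof of homozygosity.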